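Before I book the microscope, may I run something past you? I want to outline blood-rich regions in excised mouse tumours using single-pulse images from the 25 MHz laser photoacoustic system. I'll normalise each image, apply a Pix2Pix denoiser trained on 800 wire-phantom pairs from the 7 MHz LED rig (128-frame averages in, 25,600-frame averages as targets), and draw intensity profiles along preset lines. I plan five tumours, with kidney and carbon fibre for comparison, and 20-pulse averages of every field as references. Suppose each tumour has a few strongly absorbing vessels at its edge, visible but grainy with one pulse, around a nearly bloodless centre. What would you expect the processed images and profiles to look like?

Let me start with what the network has learned. Wire phantoms teach it to keep compact, bright features and suppress the grain around them. A few strongly absorbing vessels against a dark background are a fairly similar scene.

I do wonder about moving from the LED rig to the laser system, since the noise will differ in amplitude and grain size. Normalising deals with overall scale, although it won't match the texture. For the remaining mismatch to change your outline, though, the network would have to confuse vessels with noise. That is mainly a risk for features near the noise floor, and yours are already visible with one pulse. Both systems also have largely random electronic noise in the background, so much of the suppression should transfer. Some leftover grain or slight broadening is more likely than a misplaced rim.

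Your 20-pulse averages should have roughly 4.5 times less random noise than single shots, so they will show directly whether a peak has been lost or added. I'd use them for any exact widths or amplitudes.

So I'd expect cleaner images with bright spots or short arcs at the tumour edge around a dark centre, much like the averaged references. Profiles should peak where the lines cross vessels, at matching positions, with a low, smoother baseline through the middle. That should be enough to outline the blood-rich regions, so I'd book it.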